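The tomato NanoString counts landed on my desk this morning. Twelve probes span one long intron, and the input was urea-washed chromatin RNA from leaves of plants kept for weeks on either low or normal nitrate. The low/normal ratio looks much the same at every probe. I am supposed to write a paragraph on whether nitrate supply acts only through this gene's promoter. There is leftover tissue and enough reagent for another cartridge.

Faster splicing could look like this if retained, slowly degraded lariats fill in the 3' signal. I would doubt that in long mammalian introns, but tomato needs checking.

I'll probe total RNA, examining the calibrated control first. A decline toward 3' means lariat degradation (kd) beats elongation (v), so I'd read a rising total ratio as slower splicing.

Then I'll fit both fractions to S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, length L, initiation F and processing ks. I'll fix lariat retention f at 1 for total RNA and estimate it for chromatin.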